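Is a gene off just because nobody has induced it? Plant cells carrying an estradiol-controlled gene for making auxin can express enough without estradiol to boost their growth into callus tissue. Using them as the zero hides the gene's benefit. Withholding an input doesn't guarantee inactivity, and growth magnifies whatever remains.

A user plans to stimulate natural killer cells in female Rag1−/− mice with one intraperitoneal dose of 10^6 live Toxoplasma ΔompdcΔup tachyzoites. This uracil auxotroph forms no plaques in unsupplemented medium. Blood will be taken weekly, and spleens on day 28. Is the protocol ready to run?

This plan also equates "nothing added" with "nothing happening", although a trace of activity can compound for weeks. The plant cells supply their own leak, whereas here the mouse probably supplies a little uracil. Expect about tenfold expansion by day 12 and deaths on days 14–21. The supposedly fixed stimulus would grow, and the spleen samples would be lost.

An auxotroph can multiply in mice without reverting, so we ask you to measure its rescue threshold beside a strain that the host tolerates. Infect fibroblasts with washed parasites, add zero or 0.25–512 µM uracil in twofold steps, and count parasites per vacuole at 32 hours. ΔompdcΔup starts growing near 1 µM, while cps1-1, which these mice reportedly survive, needs about 32 µM. For day 28 samples, choose cps1-1 and pilot your dose for at least four weeks, with wild-type controls and humane endpoints.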